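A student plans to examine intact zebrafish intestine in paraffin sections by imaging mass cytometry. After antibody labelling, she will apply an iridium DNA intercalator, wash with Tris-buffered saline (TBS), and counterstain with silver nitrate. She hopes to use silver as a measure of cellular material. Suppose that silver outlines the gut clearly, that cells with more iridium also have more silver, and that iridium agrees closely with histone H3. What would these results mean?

**Question 1. Would the correlation show that cells with more DNA contain more material?**

It would not establish that. In paraffin sections of fixed epithelial cell pellets, iridium followed by TBS and 10 µM silver nitrate gives flakes containing both metals. Per-cell silver and iridium also correlate there, probably because of the flakes. Intact intestine may behave differently, so she should check for deposits before offering a biological explanation. The first step is to overlay the silver and iridium images and look for flakes present in both.

**Question 2. Would the clear outline and the agreement with histone H3 show that the staining is clean?**

No, because both can occur alongside flakes. Silver still appears throughout cells, and iridium still correlates highly with H3. If she needs silver, she should stain four adjacent sections:

1. The first receives iridium alone.
2. The second receives silver alone after TBS.
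3. The third receives both, with TBS between them.
4. The fourth receives both, with thorough water washes between them.

Flakes in either of the first two mean that the combination is not the whole problem. Water washing is the first remedy to try, but she should rely on it only if the third section has flakes and the fourth has none. If all four are clean, her controls support using the combination in this tissue.

**Question 3. What should she do if she finds shared flakes?**

She should set aside the correlation and stop treating silver as an independent outline. The slides may still be useful: in affected pellets, antibodies keep their expected patterns and iridium still marks nuclei, although it shows flakes too. For boundaries, she should scale each good cytoplasmic and membrane channel's 0.5th to 99.5th percentile range to 0–1, average them, confirm that the composite covers the gut, and pair it with a nuclear channel. Unless her controls identify a flake-free procedure, she should stain new sections without silver.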